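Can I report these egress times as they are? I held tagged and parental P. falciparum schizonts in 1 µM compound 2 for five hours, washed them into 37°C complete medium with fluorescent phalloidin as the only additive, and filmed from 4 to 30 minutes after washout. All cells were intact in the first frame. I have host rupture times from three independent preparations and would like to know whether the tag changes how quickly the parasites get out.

**Best answer:** Yes, compare the times directly.

The occasion for worry is when E64 has been added to keep porated cells from bursting. That inhibitor can also slow vacuole rupture and poration, roughly doubling their time from washout, and it may conceal a difference between lines. Labs have had mixed results on this, so anyone using it should check against untreated cells. Your only additive was phalloidin, which means you already have the uninhibited timings you need.

Count from washout and plot the cumulative fraction ruptured for each line. Calculate the tagged-minus-parental difference in median rupture time within each preparation, then report the mean of those three differences with a confidence interval. Alongside it, give the fraction of each line that had not ruptured by 30 minutes.

Your holds were matched, and nothing burst before filming began, so you have no missed early events to account for. There is no correction to apply, and this question does not call for an extra experimental arm.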